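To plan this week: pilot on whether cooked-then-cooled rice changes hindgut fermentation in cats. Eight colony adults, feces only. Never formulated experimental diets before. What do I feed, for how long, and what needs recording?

I'd add rice to one complete commercial canned food, which saves formulating anything, and compare freshly cooked with cooled rice in a crossover. After seven days on the base food, give four cats each treatment for 14 days, return to the base for seven, then swap. Allow an extra transition week if they normally eat kibble, and confirm ethics approval first.

Choose a low-fiber food without prebiotics or probiotics, all from one lot. Feed to maintain weight, with rice supplying 10% of calories, roughly 15 to 20 g cooked for a 4 kg cat, mixed into two meals. Cook long-grain white rice with a fixed water ratio and time. Serve the control as soon as it is lukewarm, and chill the test rice promptly for 24 hours at 4°C. Weigh portions before chilling and serve both at the same temperature.

Feed individually, and separate the cats for collection on the last three days of baseline and each period, using nonabsorbent litter. Aim to collect feces within 15 to 30 minutes, measure pH, set some aside for dry matter, and freeze aliquots at minus 80°C for short-chain fatty acids, ammonia and optional 16S. Record food offered and refused, stool score, frequency and vomiting daily, body weight weekly, and every collection delay. Call the vet if a cat stops eating for 24 hours, has persistent diarrhea or loses 5% of its weight. Pick one primary outcome, such as total short-chain fatty acids, and compare within cats.

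The main risk is too small a dose. Cooling adds only around 1 g of resistant starch per 100 g of cooked rice, so assay both preparations as served, since drying changes the result. For more rice, have a nutritionist balance the diet. If your real question is whether cats respond to resistant starch, a purified source gives a stronger contrast.

This week, check that all eight will eat the rice before starting baseline.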